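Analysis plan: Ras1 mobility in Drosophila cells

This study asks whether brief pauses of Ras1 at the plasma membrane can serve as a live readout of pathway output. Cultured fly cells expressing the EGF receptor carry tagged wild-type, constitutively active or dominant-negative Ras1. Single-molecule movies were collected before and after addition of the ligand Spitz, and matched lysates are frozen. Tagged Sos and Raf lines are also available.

A pause can reflect binding to any slow partner, whether upstream or downstream. Dominant-negative Ras1 held by Sos could therefore pause more than active Ras1 bound to Raf, and a calibration against expected activity would mislead. Support comes from mammalian KRAS and is mixed, so we will test this possibility directly.

1. We will track Sos and Raf at matched times after Spitz, below one molecule/µm².
2. Expected trapping will be Σ pᵢfᵢ, where pᵢ is the time share of each free or bound state and fᵢ is its trapped fraction.
3. Starved wild-type will provide the low reference.
4. Subject to localization precision, a pause will require five 33 ms frames within a 50 nm radius, in tracks of at least ten frames. We will report trapped time fraction, frequency and zone-size distributions.
5. We will measure GTP loading by pull-down and compare Sos colocalization against an inert membrane protein.

If a poorly loaded variant pauses heavily, and Sos depletion reduces this, we will not use pausing alone to report output.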